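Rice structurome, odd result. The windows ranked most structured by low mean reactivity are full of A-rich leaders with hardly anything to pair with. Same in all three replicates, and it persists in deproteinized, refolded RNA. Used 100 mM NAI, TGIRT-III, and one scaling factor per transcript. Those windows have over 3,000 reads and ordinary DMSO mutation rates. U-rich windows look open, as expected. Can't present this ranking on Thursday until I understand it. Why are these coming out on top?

My best bet is weak adenine signal. Although A responds strongly in other SHAPE protocols, it can be the weakest base with NAI and TGIRT-III, possibly because its adducts are inefficiently read as mutations. One scaling factor per transcript preserves that bias, so open A-rich windows look structured.

- Plot window reactivity against A content, and compare background-subtracted rates by base in known, accessible rRNA loops. Quiet unpaired As beside reactive Us would support this.
- For Thursday, if A still separates paired from unpaired rRNA positions, normalize each base separately across the dataset, provided that improves agreement with the known structure. Rerank against windows of similar composition, and repeat without As. If A barely exceeds DMSO or fails that test, exclude it and mark those windows unresolved, since rescaling only amplifies noise.
- If As elsewhere respond well, stacking within A runs could be lowering reactivity without pairing.

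Afterwards, reread leftover modified RNA with SuperScript II and manganese, or probe a few leaders with DMS, which reports A pairing directly.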